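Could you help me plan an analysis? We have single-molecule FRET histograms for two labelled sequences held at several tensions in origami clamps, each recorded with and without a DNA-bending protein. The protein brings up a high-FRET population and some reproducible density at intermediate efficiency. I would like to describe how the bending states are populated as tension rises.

Your blanks cannot expose background that requires protein and origami together. First run both sequences as free duplexes with protein under matched conditions, and add cut-spring, zero-force clamps.

If the intermediate density is absent from duplexes but persists on origami regardless of force, sequence or protein tested, give it a fixed-area Gaussian. Size that from normalised histograms with clearly separated outer peaks. Report bent area divided by bent plus unbent area, since counting background as bending flattens the force dependence.

If duplexes show it, or it follows tension, leave it free and investigate.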